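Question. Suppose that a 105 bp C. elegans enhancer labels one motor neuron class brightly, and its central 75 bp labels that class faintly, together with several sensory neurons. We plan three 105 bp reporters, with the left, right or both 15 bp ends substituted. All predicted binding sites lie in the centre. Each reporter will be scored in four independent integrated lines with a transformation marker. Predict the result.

Model answer. Mosaic loss of an array is not a concern, since the lines are integrated.

The difficulty lies in reasoning from what a fragment can do alone to what the whole requires. Truncation can disturb a balance of activation and repression, and yields spacing and boundaries unlike those left by substitution.

The faint, expanded pattern shows that this centre is regulated differently from its parent. Predicting that all three reporters must stay on would therefore undervalue the ends, whatever the binding-site predictions say.

No firm prediction is justified, and all three could be silent everywhere. For reasons not understood, a core sufficient in isolation can fail beside even one substituted flank. Make the three corresponding deletions too, and score motor and sensory neurons separately, alongside the intact enhancer. If the left and right substitutions each abolish expression across the marked lines, an accidentally created repressor site is a poor explanation. Follow up with a second replacement sequence and native fragments between 75 and 105 bp.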